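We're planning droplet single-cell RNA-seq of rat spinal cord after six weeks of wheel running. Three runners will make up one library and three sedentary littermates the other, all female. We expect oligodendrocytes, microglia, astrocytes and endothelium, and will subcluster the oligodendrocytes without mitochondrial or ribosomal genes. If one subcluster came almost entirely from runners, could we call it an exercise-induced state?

Many readers would first ask about sex differences between the pools, which your all-female design rules out. The harder matter is that the contrast you care about is also a contrast between two separately processed samples. Processing can raise a few measurements throughout a sample, and among otherwise similar cells those few may be enough to draw a boundary. Every runner cell shares a library, so such a boundary would enclose a convincing "exercise" cluster even if running did nothing.

In mouse 10x data, the innocent-looking genes Cmss1 and Cdk8 can do this, rising in one library whatever the cell type. They belong with Gm42418 and Malat1 on a mouse exclusion list. The cause is unproven, and rat annotation differs, so for you the names are only leads.

The way to find such genes does carry over. Before extracting oligodendrocytes, compare the libraries within each of your four cell types. List genes with an absolute log2 fold change above 1 and the same sign in all four, and see whether Cmss1 or Cdk8 appears. A few unrelated genes suggest an artifact, whereas a coherent pathway may reflect exercise and should stay. Remove the suspects from the variable features and cluster again. A real state should persist with sensible markers. If yours does, report it as a candidate, and make replicate libraries before attributing it to running.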